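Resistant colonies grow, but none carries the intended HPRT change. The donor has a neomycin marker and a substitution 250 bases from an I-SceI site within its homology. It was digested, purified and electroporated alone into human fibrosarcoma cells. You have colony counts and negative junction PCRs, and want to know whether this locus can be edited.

Calling the locus uneditable would overlook the donor preparation. Pre-digestion can leave roughly a third as many colonies, with targeting undetectable.

Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. Move the site about 1 kb from the substitution, keeping homology on both sides, since close edits are usually lost. Even then, expect at most a few targeted clones per thousand colonies.

The evidence is narrow, so run digested donor alongside at equal total DNA and compare colonies per viable cell.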